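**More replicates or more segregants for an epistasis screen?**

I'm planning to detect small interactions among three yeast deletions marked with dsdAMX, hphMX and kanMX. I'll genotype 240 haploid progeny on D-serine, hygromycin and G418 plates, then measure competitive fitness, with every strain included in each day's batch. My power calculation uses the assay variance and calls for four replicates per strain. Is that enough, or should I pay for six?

**Accepted answer**

Day-to-day variation would be most people's worry, but having every strain in each batch lets you account for it.

Your calculation omits a step that happens only once, which is assigning each strain to a group. An error made upstream of replication is inherited by every replicate, so repeated measurement cannot average it away.

A strain misread on D-serine will be in the wrong group four times or six. If such errors are random and symmetric and affect a tenth of strains, interactions at that locus fall to about 80% of their true size. You could miss them while believing that the screen had ample power.

Spend the money on that step. The dsdAMX marker can give far more wrong plate calls than antibiotic markers do, although the supporting evidence is modest and the reason unknown. Parents that score correctly and a 1:1 ratio don't certify the progeny.

Before the competitions, check all 240 assay stocks by colony PCR, combining flanking, cassette and native-gene primers so that band size identifies the allele. Repeat failures, settle disagreements from single colonies, and mark the remainder missing. Then rerun your power calculation with the confirmed class sizes, and keep four replicates if it still holds.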